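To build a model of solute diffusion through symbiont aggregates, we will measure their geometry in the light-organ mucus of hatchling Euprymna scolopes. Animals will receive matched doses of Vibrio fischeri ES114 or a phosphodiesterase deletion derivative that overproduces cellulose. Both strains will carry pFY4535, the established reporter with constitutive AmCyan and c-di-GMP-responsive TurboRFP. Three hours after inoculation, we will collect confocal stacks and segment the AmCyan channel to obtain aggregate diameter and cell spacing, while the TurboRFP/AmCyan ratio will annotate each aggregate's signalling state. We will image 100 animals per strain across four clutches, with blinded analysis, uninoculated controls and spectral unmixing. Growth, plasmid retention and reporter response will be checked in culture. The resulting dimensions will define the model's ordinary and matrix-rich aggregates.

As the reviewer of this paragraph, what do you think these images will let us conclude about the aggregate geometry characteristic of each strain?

Every aggregate measured here will consist of cells carrying pFY4535, so the dimensions are characteristic of each strain only if the plasmid leaves aggregation alone. The sampling raises little concern. Matched doses, four clutches and blinding address inoculum, family and observer effects, while uninoculated animals and unmixing address host fluorescence and channel overlap.

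The reporter, however, was built to read c-di-GMP, and serving as a neutral label for shape asks more of it. It senses through riboswitches that bind the messenger, transcribed from a multicopy plasmid. That same messenger activates cellulose synthase. If the transcripts hold an appreciable share of the free pool, they could alter the matrix being measured, although continued synthesis may compensate. The mutant should also make much more TurboRFP, on top of AmCyan, so any expression burden will probably be unequal. Putting the same plasmid in both strains therefore need not cancel its effects.

The culture checks would catch poor growth, plasmid loss or a failed sensor, but cells could pass all three and still stick together differently. In the squid, aggregates form in flowing mucus and depend on Syp polysaccharide, which ES114 makes little of in ordinary culture. A modest shift in the balance of Syp, cellulose and motility could change diameter or spacing there without showing in a flask. The fluorescence ratio cannot expose this, since it comes from the construct in question.

I am confident that the images can describe the two reporter-bearing strains at three hours. I would not yet accept their dimensions as those of ordinary and matrix-rich aggregates. Distortion is a plausible risk whose size and direction I cannot predict, but it matters because diffusion time scales with distance squared, so a 40 percent overestimate of diameter roughly doubles the modelled time.

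I would support the work with one addition. In a subset of animals from the same clutches, the authors should image both strains without the reporter, using a plain constitutive fluorescent label and comparable segmentation. If diameter and spacing agree within the model's tolerance, the full dataset can define its geometry. Otherwise, the dimensions should come from the plainly labelled cells.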